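It is easy to mistake a natural killer cell for a T cell after the two have been cultured together. During contact, activated T cells hand over some CD3, the surface protein used to recognise them. Excluding every CD3-positive cell then removes real natural killer cells.

Similarly, a dim root cell beside a bright one may seem to express a reporter gene. Yet some fluorescent protein intended for an internal compartment stays free and travels between cells. In each case, a marker remains visible away from what it supposedly identifies.

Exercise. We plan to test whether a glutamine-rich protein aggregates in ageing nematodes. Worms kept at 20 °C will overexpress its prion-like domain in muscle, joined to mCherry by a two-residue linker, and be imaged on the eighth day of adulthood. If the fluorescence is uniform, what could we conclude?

Solution. The fluorophore could leave its domain, as CD3 leaves a T cell or the reporter its home cell, although here the route would be cleavage. Uniform colour might then represent loose tag, and we would wrongly declare the protein soluble. For worms this is a possibility to check.

The warning comes from yeast, where diffuse Sup35NM-mCherry does not show that cells are [psi-], or free of the Sup35 prion. Known [PSI+] cells usually look alike, probably because soluble breakdown products fluoresce, so scoring requires Sup35NM-GFP or Sup35NM-TagRFP-T. Record the worms as undetermined and repeat with either tag. Trust uniform fluorescence only if the identical construct marks existing aggregates in worms shown biochemically to contain them.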